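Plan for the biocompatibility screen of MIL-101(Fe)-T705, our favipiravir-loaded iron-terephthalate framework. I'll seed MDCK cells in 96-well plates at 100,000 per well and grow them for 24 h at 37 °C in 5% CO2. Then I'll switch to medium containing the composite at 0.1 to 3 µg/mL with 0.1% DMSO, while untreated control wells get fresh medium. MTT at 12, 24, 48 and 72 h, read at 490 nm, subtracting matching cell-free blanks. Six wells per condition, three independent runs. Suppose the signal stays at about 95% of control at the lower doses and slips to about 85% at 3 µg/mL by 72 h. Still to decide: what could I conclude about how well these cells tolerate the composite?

I could conclude that MDCK cells tolerate the composite well from 0.1 to 3 µg/mL for up to 72 h, with at most a mild reduction in metabolic activity at the highest dose and longest exposure. About 95% of control is within ordinary MTT scatter, and 85% is comfortably above the 70% level commonly used to flag cytotoxicity. The half-maximal cytotoxic concentration isn't reached, so I would report it as greater than 3 µg/mL.

The treated wells contain DMSO and the controls don't, so could the solvent be distorting the comparison? It would need to shift the signal appreciably at 0.1%, which is well below the roughly 1% level at which hardy lines like MDCK usually begin to suffer. The lower doses also contain the same 0.1% and stay near 95%, leaving little room for a solvent effect. Because DMSO is constant across doses, it cannot explain the further slip at 3 µg/mL. Even if it caused the whole initial 5% loss, the composite would be slightly better tolerated than it appears, so the conclusion stands.

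I'll report blank-corrected percentages as the mean and standard deviation of the three independent runs, averaging the six wells within each run first. If the dip to 85% recurs in all three, I'll describe it as a small effect at the top dose, with good tolerance by these confluent monolayers across the tested range.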